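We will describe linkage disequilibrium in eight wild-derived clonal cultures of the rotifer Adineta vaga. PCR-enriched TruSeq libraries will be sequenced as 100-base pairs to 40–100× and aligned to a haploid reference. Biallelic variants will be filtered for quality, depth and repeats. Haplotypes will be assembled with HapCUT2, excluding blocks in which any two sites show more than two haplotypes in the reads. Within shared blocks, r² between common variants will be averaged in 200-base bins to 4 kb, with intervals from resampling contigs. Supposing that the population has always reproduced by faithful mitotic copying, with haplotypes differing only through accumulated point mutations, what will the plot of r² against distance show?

Let's draw the genealogy first. With faithful mitotic copying and only point mutations, every site along a segment shares one tree of sixteen haplotypes. Two mutations on the same branch give an r² of one, and mutations on different branches give less. Which branches they hit has nothing to do with their separation, so the true expectation is the same at 200 bases and at 4 kb.

Could our phasing bend that line? PCR template switching can join the two alleles, and we build long blocks by chaining short fragments, so switch errors can accumulate with distance. As a rough guide, if a fraction q of cultures is misphased between two perfectly associated heterozygous sites, r² falls to about (1 − 2q)². To halve it, we'd need around 15% misphased.

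Now we ask what survives our filter. At 40–100×, most links rest on several fragments. A chimera among correct fragments shows up as a third haplotype, and we discard that block. An error survives mainly when every fragment spanning a link is wrong in the same way, which usually means a link supported by just one. With chimeras at roughly a percent or less and a few such links per block, we'd expect a few percent misphased at most. That could cause a slight sag, but not a steep decay. Where no fragment bridges a gap, the block simply ends.

We should also remember that only long blocks contribute to the distant bins. Those bins will be noisier and may sit at a slightly different level, which we can check by plotting the long blocks alone.

So we expect an essentially flat plot out to 4 kb, with wider intervals on the right. Its height will be below one, set by the tree's shape and our allele-frequency cutoff. A pronounced, steady decline would be evidence against the supposed model.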